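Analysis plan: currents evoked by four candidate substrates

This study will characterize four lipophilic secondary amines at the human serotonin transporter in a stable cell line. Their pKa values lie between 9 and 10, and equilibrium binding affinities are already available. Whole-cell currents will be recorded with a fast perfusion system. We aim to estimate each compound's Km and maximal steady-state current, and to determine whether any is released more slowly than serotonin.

1. All primary data, including serotonin references, will be collected at external pH 5.5. At pH 7.4, these amines enter cells uncharged, inhibit from inside and escape during washout, lowering maxima and extending currents. Acidification reduces the neutral fraction, 1/(1 + 10^(pKa − pH)), roughly 80-fold.

2. The bath will contain (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. The pipette, at pH 7.2, will contain 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES.

3. We will confirm that acidification shifts serotonin's Km only modestly, leaving it around 1 µM.

4. Responses to 5-second applications at −60 mV will be normalized to 10 µM serotonin within cells and fitted with I = Imax·C/(Km + C). Downturns will be flagged as possible continuing accumulation.

5. The primary kinetic endpoint will be decay in blocker, since escaping amine can reactivate transporters in plain buffer even at pH 5.5. Each substrate, including serotonin, will be applied at five to ten times Km and replaced directly, within 100 ms, by 100 µM cocaine at pH 5.5. These decays and paired buffer washouts will be fitted with single exponentials.

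6. Slowness abolished by cocaine will be attributed to rebinding, which may explain the whole difference from serotonin. Persisting slowness will support slow release or a slow conformational step. Rates matching serotonin's, about 3 s⁻¹, will be reported as limited by potassium-dependent return, with off-rates unresolved.

7. Decays will be repeated with tenfold more substrate, and additional slowing will be treated as probable residual permeation.

8. Every rate will be reported with its ionic conditions. Neither tight binding nor slow peak recovery in exchange mode will count as confirmation.

This approach rests on few compounds and has had mixed results across laboratories. Anyone following this plan should check steps 3 and 7 before interpreting differences.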